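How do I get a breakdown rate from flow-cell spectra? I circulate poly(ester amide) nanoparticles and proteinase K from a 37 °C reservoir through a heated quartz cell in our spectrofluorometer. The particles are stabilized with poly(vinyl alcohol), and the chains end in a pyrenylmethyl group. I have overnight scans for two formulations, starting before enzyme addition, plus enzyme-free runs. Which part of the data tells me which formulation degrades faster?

Best answer: Most people would look for I_III/I_I to fall as pyrene leaves a hydrophobic core. These labels, however, start in water-like surroundings, near 0.61, and degradation raises the ratio to about 0.67–0.69. Plot I(387 nm)/I(376 nm) minus its intact value, and check that the rise is absent without enzyme. The formulation that peaks first is the faster one. Final readings can mislead because the ratio may partly fall back, and the peak comes before degradation is complete. Evidence is limited to cuvettes, so confirm the direction in your cell with particles hydrolysed in base.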